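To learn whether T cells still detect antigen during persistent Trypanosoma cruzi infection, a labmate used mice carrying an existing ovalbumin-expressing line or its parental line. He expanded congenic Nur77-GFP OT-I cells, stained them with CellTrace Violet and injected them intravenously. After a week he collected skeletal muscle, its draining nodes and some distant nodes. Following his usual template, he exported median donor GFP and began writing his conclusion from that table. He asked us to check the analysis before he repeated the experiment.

The two fluorescent signals in these files arise on different timescales. GFP is made after TCR signalling and then decays, whereas the violet dye halves at each division and records the whole week. Expanded donors can therefore finish with similar GFP in both infections while the fully diluted share differs around fivefold. Decay, carryover from culture and antigen-independent induction are all possible explanations. His table could miss a strong response, so proliferation should decide the conclusion.

He should reanalyse and repeat the work as follows.

1. Match the two infections for duration. Uninfected recipients cannot reveal bystander division caused by infection.
2. Preferably rest the expanded cells and record their starting GFP. Label them just before intravenous transfer.
3. On day seven, process muscle, draining nodes and distant nodes separately.
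4. Identify donors by the congenic marker, since a violet gate would lose those that divided most. Set the fully diluted boundary using unlabelled host CD8 cells.
5. Calculate F = 100 × fully diluted donors / all donors for every sample. This describes recovered cells and does not give the fraction of injected cells that responded.
6. Within each node type, subtract mean parental F from mean ovalbumin F. Conclude that stimulation depends on antigen if the difference is reproducibly positive, with experiment as a block.
7. Check that donors accumulate in muscle only with antigen and are fully diluted there. Heavy dilution in parental mice suggests culture-driven or bystander division.

Distant nodes must not become his negative control. They can match draining nodes even where parasite DNA is scarce, possibly because antigen persists or divided cells recirculate. Locating recognition would require an earlier harvest or an egress block after homing.

Evidence for this reporter failure is limited to expanded cells at one time point in Toxoplasma infection. He can test GFP in his own model by asking whether it separates the two infections.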